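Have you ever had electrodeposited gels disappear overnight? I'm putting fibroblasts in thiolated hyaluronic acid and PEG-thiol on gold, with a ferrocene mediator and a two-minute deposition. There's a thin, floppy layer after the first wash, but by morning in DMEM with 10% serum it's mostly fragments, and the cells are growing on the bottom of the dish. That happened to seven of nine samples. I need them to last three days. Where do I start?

Start by getting a firmer gel on day zero. A layer that is already thin and floppy is probably barely crosslinked, and disulfide gels weaken further in culture as they swell and exchange with cystine and with thiols from serum and cells.

Use freshly dissolved polymers and check their free thiols with Ellman's reagent, since both oxidize in storage. As a starting point, I'd use 50 mg/mL four-arm PEG-thiol, 5 to 10 mg/mL thiolated HA and 3 to 5 mM ferrocenedimethanol, comparing two and five minutes. Confirm pH 7.4 after mixing, because thiolated HA can acidify the solution and slow gelation. Wash the cells free of medium first, and check viability afterward. On gold, stay around +0.4 to +0.5 V versus Ag/AgCl, as much higher potentials can damage the surface in chloride buffers.

To find the cause in one night, incubate three gels each without cells in PBS, without cells in complete medium, and with cells in complete medium. Fragmentation in PBS means the network is still too weak. Failure in both medium groups points to disulfide exchange, which calls for permanent crosslinks. If only the cell-laden gels fail, the cells are hindering deposition or degrading the gel, so try a quarter of the density and a higher proportion of PEG. A sheet that lifts off intact suggests poor adhesion, so clean the gold just before use and add medium down the wall.

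For three days, your best fallback is to stabilize the gel after deposition, and I'd include that in the same experiment. Rinse, treat with about 5 mg/mL PEG-dimaleimide or four-arm PEG-maleimide in PBS for five to ten minutes, then rinse into medium. This joins leftover thiols through bonds that resist reduction, although the fibroblasts may spread less in the tighter network.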